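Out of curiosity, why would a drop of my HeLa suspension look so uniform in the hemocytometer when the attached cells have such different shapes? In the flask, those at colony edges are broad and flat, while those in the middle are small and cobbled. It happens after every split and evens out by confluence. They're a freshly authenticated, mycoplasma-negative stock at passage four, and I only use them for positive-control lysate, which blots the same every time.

They look alike because the shapes in the flask mostly reflect how much room each cell has to spread. Once trypsin releases their attachments, tension in the actin cortex pulls them all into spheres, typically around 15 to 20 µm across for HeLa. What you're seeing is entirely normal.

Three things make the contrast so striking:

1. Position sets the footprint. Edge cells have free plastic beside them, so they extend lamellipodia, anchor them and flatten out. Cells in the middle are hemmed in by dividing neighbors, so they stand taller and pack into polygons.

2. The microscope shows you area but very little height. A broad, thin cell and a narrow, tall one can hold much the same volume, just as an egg looks far bigger in the frying pan than in its shell.

3. Spheres hide real size differences. Diameter scales with the cube root of volume, so a cell about to divide, with twice the volume of a newborn one, is only about 26% wider. That is easy to overlook while counting.

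The timing fits, too. After each split, the cells grow as islands with both free edges and crowded centers. As those islands merge, the edges disappear and every cell has about the same space, so the monolayer evens out. If these were distinct subpopulations, you'd expect whole colonies to differ from one another, instead of each showing the same pattern from edge to center.

If you'd like to see it happen, drag a pipette tip across a spare confluent well. Within a few hours, the cobbled cells bordering the scratch will start to flatten and spread into the gap. You can also watch both shapes round up during your next trypsinization.

There's no need to change anything for your lysate. Just keep harvesting at your usual confluence.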